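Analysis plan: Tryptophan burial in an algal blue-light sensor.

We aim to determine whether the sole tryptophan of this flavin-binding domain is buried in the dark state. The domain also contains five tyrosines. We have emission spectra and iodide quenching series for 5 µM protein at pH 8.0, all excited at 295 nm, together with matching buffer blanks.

Before interpreting peaks or slopes, we will measure a tryptophan-free variant under identical conditions. Protein tyrosines can ionize at this pH, and tyrosinate, which absorbs at 295 nm and emits at 340-345 nm, can make buried tryptophan appear partly exposed. Buffer blanks cannot remove it.

If the variant's emission is negligible, we will analyse the existing data conventionally. Otherwise, we will incorporate 7-azatryptophan at the site and repeat the measurements, exciting at 310 nm and detecting near 380 nm. We will require that unlabelled protein gives no band and that labelled protein retains its photocycle kinetics.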